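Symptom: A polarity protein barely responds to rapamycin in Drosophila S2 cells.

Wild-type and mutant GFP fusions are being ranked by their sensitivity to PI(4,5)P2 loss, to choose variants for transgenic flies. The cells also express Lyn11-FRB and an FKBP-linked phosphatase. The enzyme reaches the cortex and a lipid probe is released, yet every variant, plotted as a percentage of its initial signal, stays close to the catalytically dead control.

A trace scaled to its own start contains no record of protein lost before imaging. Lyn11-FRB can cause such a loss, and it is present in the dead control too. This effect is sparsely documented, so test whether it occurs in your fly cells.

Diagnosis: Image each variant by itself, with anchor, and with anchor plus enzyme, at equal expression, total DNA and time after transfection. Omit lipid probes, which can also displace proteins. Compare unscaled L = 100 × M/(M + C), where M and C are mean cortical and cytosolic intensities. Measure free EGFP as the floor. If the anchor pushes L toward that floor, little remains for rapamycin to release.

Remedy: Reduce the anchor or change its tether, then verify both restored localization and probe release.

Confirmation: Before ranking any variant as insensitive, replace the recruitment system with constitutively active 5-phosphatase IV for around 14 hours. Compare with inactive enzyme and variant alone, checking that a PI(4,5)P2 probe leaves while a phosphatidylserine probe persists. Loss specific to active enzyme supports a lipid requirement, though prolonged depletion can act indirectly.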